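Two tubes of gut bacteria, one antibody-coated and one uncoated, rarely yield equal numbers of sequencing reads. That imbalance can shift the antibody-targeting score even after the reads are subsampled equally, possibly because error filtering has already removed rare variants from the shallower library.

In learning experiments, exploration is often scored as picking the less valuable of two options. Once rewards reverse, however, that option is usually the former favourite, so mere habit earns a high score. Both measures are named for one thing while also responding to another.

Exercise

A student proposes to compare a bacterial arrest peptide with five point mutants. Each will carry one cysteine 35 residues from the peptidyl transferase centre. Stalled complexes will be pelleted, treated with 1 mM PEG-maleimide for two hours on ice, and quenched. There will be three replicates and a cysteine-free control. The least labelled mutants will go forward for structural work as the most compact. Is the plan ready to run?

Solution

The plan gives a single score a single meaning across six different molecules. If they vary in something else that contributes, selecting on the score selects for that too. Where the microbiologist has read imbalance and the psychologist has habit, the student has the level at which exposed cysteines stop labelling. The resemblance is one of logic, and why this level varies is unsettled.

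Position 35 is outside the tunnel in this peptide. Extended variants level off near 25% and compact wild type at 40–50%, so the student could send extended chains forward as the most compact.

The plan needs revising to find where each construct loses labelling relative to its own plateau. Add cysteines at 20, 25, 30, 40 and 45, one per chain, and label them identically. Divide each shifted fraction by the construct's plateau and record the interval containing one half. Include a compaction-blocking proline variant as an extended reference, which should protect about 21–25 residues, and take forward the mutants that protect about 31–35.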